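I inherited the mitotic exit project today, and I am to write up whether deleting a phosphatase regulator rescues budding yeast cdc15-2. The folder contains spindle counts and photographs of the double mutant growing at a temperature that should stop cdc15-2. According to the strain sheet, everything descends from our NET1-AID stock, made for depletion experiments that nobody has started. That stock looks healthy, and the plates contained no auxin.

Net1 restrains Cdc14, so having less of it could itself permit exit. An idle degron can remove around ninety percent of a protein, even without TIR1. The stock might tolerate a loss that transforms cdc15-2, which means I cannot assume the tag's effect subtracts out. I need an anti-Net1 blot of tagged and untagged cells at matched stages. I also need cdc15-2 and the double mutant scored side by side with each NET1 allele. I will call the deletion sufficient for rescue only if it still helps when Net1 is untagged.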